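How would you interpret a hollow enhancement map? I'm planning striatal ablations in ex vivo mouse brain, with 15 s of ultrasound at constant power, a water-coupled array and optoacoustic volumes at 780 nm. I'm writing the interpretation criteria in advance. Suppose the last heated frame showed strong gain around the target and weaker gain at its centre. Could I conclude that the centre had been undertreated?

That inference treats brightness as a local property, when it also depends on how much illumination arrives. Whenever a process makes material harder to illuminate, a dim patch can mean either that little happened there or that a great deal did.

Your centre should heat fastest and coagulate first. Coagulation raises scattering, probably depriving it of light, while the surrounding tissue warms towards a plateau. You might therefore order a second sonication for the one place already destroyed.

So that frame cannot support your conclusion. In brain at this wavelength, a coagulating core can rise, turn downward under continued heating, and finish below its surroundings. The evidence across labs is mixed, so test for this in your preparation.

Compute (S − B)/B, with S the voxel's signal and B its median over 10 s of baseline. Average in concentric ellipsoidal shells, initially 0.25–0.5 mm thick, and fit each with A(1 − exp(−t/τ)). Exclude everything after switch-off, because cooling lowers the signal too. A merely warmed centre should follow the curve. A coagulated one should rise above noise, break off and fit poorly, with R² below 0.95 as a starting criterion. Put the boundary within the outermost shell that does so, and compare it with stained sections.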